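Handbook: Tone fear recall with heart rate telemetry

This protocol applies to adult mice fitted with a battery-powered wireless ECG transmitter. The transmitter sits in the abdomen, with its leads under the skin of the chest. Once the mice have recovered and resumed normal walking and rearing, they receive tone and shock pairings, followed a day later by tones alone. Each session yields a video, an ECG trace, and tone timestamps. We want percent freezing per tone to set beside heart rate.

Use ordinary video scoring. Recording equipment can make freezing unscorable when its weight leads a mouse to rest its head against the floor or wall, because rest then looks like freezing. These mice carry nothing on their heads and move normally, so they need no hardware change or separate behavioral cohort.

1. Count changed pixels between successive frames. Keep lighting and camera settings fixed, since both affect the count.

2. Have an observer, blind to group, mark freezing in sample clips. Define it as no movement except breathing for a fixed minimum, such as one second, so brief pauses are excluded.

3. Choose the motion threshold that best matches those marks. Verify it on other clips to make sure it generalizes.

4. Confirm that immobility is low before the first tone and rises during tones, which ties the response to the cue.

5. Calculate percent freezing as 100 × seconds frozen ÷ tone duration in seconds. Average heart rate over the same windows so that both measures describe the same period.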